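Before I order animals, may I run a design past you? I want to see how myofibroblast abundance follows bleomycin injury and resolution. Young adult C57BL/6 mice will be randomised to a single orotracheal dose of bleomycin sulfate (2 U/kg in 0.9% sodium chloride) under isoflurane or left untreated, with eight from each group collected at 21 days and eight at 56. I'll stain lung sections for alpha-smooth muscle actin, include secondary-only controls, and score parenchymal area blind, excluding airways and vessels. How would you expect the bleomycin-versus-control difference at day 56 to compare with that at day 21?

I'll imagine being a fibroblast in an alveolar wall. For a few minutes the mouse breathes isoflurane, then a small bolus of liquid arrives. Over the following hours the saline is absorbed, while bleomycin breaks DNA in the epithelium beside me. During the first week those cells die, plasma leaks in and inflammatory cells gather. Active TGF-beta and a stiffening matrix then push me to build alpha-smooth muscle actin fibres. At day 21 I am probably still contractile, around or just past the peak of the response.

Would the procedure alone have done that to me? The untreated controls get neither saline nor anaesthetic, so strictly the comparison includes both. But to mislead, one saline bolus would have to sustain patches of myofibroblasts for three weeks. What I would actually experience is mild irritation lasting hours to a few days, with my epithelium largely intact. That contribution should be negligible at either collection.

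Next I wonder whether I am still activated at day 56. In a young mouse given one dose, the epithelium repairs and my stimulus fades, so I am likely to die by apoptosis or lose my actin fibres. Resolution varies, and severe lesions can linger, but erasing the decline would require most of us to stay active for five more weeks, which is more typical of aged or repeatedly dosed mice. The minutes between death and fixation won't materially change my actin content, so the stain should capture the state I was in.

I'd therefore expect a clear, patchy excess of parenchymal alpha-smooth muscle actin over controls at day 21, and a much smaller difference at day 56, approaching baseline with some residual foci. Collagen may outlast the myofibroblasts, so lost staining won't mean the scar has fully resolved. The design can answer your question as it stands.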